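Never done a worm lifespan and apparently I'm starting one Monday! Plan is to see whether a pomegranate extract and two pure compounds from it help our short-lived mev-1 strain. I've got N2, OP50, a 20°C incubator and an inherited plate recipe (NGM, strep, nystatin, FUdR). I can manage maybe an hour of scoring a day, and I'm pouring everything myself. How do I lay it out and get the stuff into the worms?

Run both strains on vehicle, extract and each compound, with three coded plates of 30 L4s per group. Score half the plates each day.

- Pour now, leaving out strep and nystatin. Ordinary OP50 is streptomycin-sensitive, and both add variables for a mitochondrial mutant.
- Skip FUdR if you can, since it can alter mutant lifespans, and transfer at each scoring until laying ends. Otherwise, use 50 µM from late L4 throughout.
- Mix treatments into agar at 55°C, starting around 100 µg/mL extract and 50 µM compound, with 0.1% DMSO everywhere. Store plates cold and dark, and seed two days ahead.
- Do timed egg lays on Friday for mev-1 and Saturday for N2, staggering spares.

Count worms as dead when prodding gets no response, and censor missing, bagged or ruptured animals. Allow a month.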